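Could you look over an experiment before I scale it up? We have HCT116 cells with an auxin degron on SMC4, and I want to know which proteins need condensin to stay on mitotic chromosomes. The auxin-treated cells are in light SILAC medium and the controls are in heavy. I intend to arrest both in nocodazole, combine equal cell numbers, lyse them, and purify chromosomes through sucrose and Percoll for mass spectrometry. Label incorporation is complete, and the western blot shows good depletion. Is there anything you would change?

I would change when you combine the samples. Sharing a tube cancels losses only if both kinds of chromosome survive equally well. Without condensin, they appear to be fragile, and you could recover only about half as many. Everything on them, including histones, would then look depleted. Scaling to a histone afterward may not rescue this, possibly because co-purifying proteins do not follow chromosome yield and get inflated by the correction.

1. Find an auxin treatment that still gives about 80% mitotic cells, even if some SMC4 remains. Lower indices bring in contaminating nuclei.
2. Purify light and heavy chromosomes separately under identical conditions. Grow extra treated cells, and pool about three preparations per condition to average out handling differences.
3. Measure each pool's DNA with PicoGreen, within the linear range and before adding SDS sample buffer.
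4. Combine equal masses of DNA, which is the step that removes the recovery bias. Choose a mass m that the smaller pool can supply, and take volume m/c from each, where c is that pool's concentration. Process them together from here.
5. Calculate R = light/heavy, and confirm that all core histones are near one. If they are not, recheck the DNA assay and consider a real histone change before going on.
6. Report log2(R_protein/R_H4) to remove the remaining mixing error. The other condensin subunits should fall selectively.

Your samples no longer share isolation errors, so believe small shifts only if they recur in independent pools.

The evidence for fragility is indirect and comes from one chicken cell line. Check your own cells by comparing DNA yield per mitotic cell and micrococcal nuclease ladders. A lower yield with normal spacing points to poor recovery. Finally, confirm your main hits by imaging intact cells, since the spectrometer sees only chromosomes that survived purification.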